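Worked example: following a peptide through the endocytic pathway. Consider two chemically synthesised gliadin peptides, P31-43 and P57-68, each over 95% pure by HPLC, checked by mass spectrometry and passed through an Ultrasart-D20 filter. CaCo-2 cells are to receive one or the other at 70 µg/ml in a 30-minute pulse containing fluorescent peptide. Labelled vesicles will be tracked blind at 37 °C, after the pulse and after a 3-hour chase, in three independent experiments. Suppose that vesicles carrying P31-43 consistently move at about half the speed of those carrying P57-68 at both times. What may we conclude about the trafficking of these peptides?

Vesicle speed reflects the compartment that a cargo occupies and how that compartment engages motors and the cytoskeleton. Here the cells, dose, temperature and timing are matched, the tracking is blind, and the difference recurs in three experiments, so the peptide is the natural explanation.

We might wonder whether endotoxin in one preparation altered the cells, since HPLC purity and a correct mass do not exclude it. For that to explain the result, substantial amounts would have to be present in one peptide preferentially, survive filtration, and change vesicle movement twofold within 30 minutes. Each step is unlikely. Chemical synthesis involves no bacterial host, so there is little endotoxin to begin with. Both peptides then passed through an ultrafilter with a cut-off of about 20 kDa, which retains lipopolysaccharide aggregates while passing short peptides. CaCo-2 cells also respond weakly to lipopolysaccharide because they express little TLR4 and MD-2. Endotoxin is therefore not a credible cause.

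The timing adds information. A difference present straight after the pulse arises early in trafficking, and its persistence through the chase shows that it is more than a brief lag following uptake. Speed alone does not identify the compartment, or say whether the peptide slows its vesicles or enters slower ones.

We may conclude that CaCo-2 cells traffic the two peptides differently, with P31-43 carried in vesicles that move about half as fast, both soon after uptake and three hours later.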